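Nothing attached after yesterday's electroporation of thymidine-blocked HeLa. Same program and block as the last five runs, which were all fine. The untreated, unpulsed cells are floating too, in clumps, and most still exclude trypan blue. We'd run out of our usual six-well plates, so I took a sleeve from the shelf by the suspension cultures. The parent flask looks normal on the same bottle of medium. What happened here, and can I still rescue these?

You almost certainly picked up non-treated or low-attachment plates meant for suspension cells. Live, clumped cells that won't attach even without a pulse point to the surface, and the healthy parent flask clears the medium. Check the sleeve for "suspension", "non-treated" or "ultra-low attachment".

They're very likely rescuable, since HeLa tolerate a day in suspension well, but move them today. Collect each well with a rinse, spin at about 200 g for 5 minutes, and resuspend gently in warm complete medium. If the clumps persist, wash in PBS and give them 2 to 3 minutes in trypsin or Accutase. Count and replate in anything tissue-culture treated, such as 60 mm dishes or T25 flasks. If you have none, coat the plain non-treated plates with fibronectin or poly-L-lysine, though this won't work reliably on ultra-low attachment plates.

Most should attach within 4 to 6 hours, which confirms the diagnosis. Change the medium tomorrow to remove dead cells, and delay any selection by a day or two. If they still float, seed some parent cells on the same plastic as a check and repeat with a fresh block.

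For a knock-in or stable line, carry on with the rescued cells. If the readout depends on cell-cycle timing, repeat the run, because a day unattached makes the release timing unreliable.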